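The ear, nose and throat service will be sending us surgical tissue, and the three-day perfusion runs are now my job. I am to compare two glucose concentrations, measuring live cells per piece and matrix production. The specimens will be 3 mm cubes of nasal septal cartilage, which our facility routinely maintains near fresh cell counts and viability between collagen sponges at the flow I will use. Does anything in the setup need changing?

My one question is the mount, because some specimens from that service do badly in sponges. Perfused tonsil and adenoid give up immune cells to the medium and decline in viability over three days. If either were coming, I would embed it in 0.5% agarose.

These specimens are cartilage, though. It is cohesive, its chondrocytes sit enclosed in dense matrix, and it already keeps its cells alive in this very mount at this flow. That leaves little washout or injury for a gel to prevent. Embedding would add a handling step and make my runs harder to relate to the facility's routine cultures, and I see no reason to spend tissue comparing mounts.

My effort belongs in the glucose comparison. I'll divide each donor's cubes between the two media, keep the volume and pump settings identical, and reserve fresh cubes as the starting reference. On day three I'll measure live cells and matrix production, then compare the conditions within each donor. The cartilage goes between collagen sponges as usual.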